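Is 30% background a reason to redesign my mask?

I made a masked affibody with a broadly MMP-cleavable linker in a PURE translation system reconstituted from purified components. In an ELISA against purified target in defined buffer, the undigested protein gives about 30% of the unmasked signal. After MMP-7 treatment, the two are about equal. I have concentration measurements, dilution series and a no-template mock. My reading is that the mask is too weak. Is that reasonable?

Compare the proteins at equal concentration within the ELISA's linear range, and calculate leak as (undigested − mock)/(unmasked − mock). If it remains near 0.3 and your application needs less, go ahead and improve the mask.

That interpretation becomes unsafe when living cells can cut the linker during production or readout. HEK-293T, for instance, expresses MMP-2, -11, -15, -16 and -17 and can make an excellent mask look nearly useless. There, marimastat tends to leave some background, and removing all five genes is the route to full masking. Not every lab sees the same behavior, so test for it if you ever move into those cells.

Your protein, however, comes from purified translation components and is assayed without cells. Neither step supplies host MMPs, so inhibitors and knockout lines have nothing to fix.

Try masks with higher affinity or vary the tether length, then repeat the dilution series. Keep the variant with the lowest leak that still returns to roughly the unmasked signal after digestion.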